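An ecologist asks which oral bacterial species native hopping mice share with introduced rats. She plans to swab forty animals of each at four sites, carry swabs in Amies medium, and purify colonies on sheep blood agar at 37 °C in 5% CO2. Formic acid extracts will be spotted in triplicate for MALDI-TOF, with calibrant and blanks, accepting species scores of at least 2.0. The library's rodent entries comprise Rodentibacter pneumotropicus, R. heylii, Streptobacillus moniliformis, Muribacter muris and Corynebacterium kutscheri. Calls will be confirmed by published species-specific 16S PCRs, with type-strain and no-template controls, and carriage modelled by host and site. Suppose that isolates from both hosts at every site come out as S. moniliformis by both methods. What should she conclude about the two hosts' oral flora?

Let's trace how an isolate gets its name here. Contamination or poor calibration could give false calls, but the blanks, calibrant and no-template controls make those unlikely. Streptobacillus is fastidious, so transport and culture could lose some carriers, but that would lower apparent carriage without explaining positives in both hosts.

The library is a more serious concern. MALDI-TOF reports the closest spectrum it holds, and our rodent entries include just one Streptobacillus. A close relative with similar ribosomal proteins could be called S. moniliformis, possibly scoring above 2.0, because its true match is missing, although labs report mixed results on such miscalls. Triplicate spots would simply repeat that answer. This matters for these animals because the genus contains closely related species associated with different hosts, including S. notomytis in hopping mice and black rats, and S. ratti in black rats. A native rodent with a long separate history could well carry its own lineage.

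Does the PCR rescue us? The 16S gene differs very little among these species, so primers described as specific can also amplify relatives, especially if they were designed before those relatives were recognised. The type strain shows that the assay detects its target, and the no-template control shows that the reagents are clean. Neither shows that it rejects a sister species. Both methods can therefore agree through the same blind spot. Finding the result at every site doesn't help either, since widespread sharing and two hosts each carrying their own species would look identical, and the carriage model would inherit the error.

We can be fairly confident that both hosts carry Streptobacillus, but there is a substantial risk that different species are being merged under one name, so she should not yet conclude that they share S. moniliformis or that rats passed it on. The one change is to sequence genomes of representative isolates from each host and site, comparing average nucleotide identity with one another and with type strains across the genus before calling any species shared.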